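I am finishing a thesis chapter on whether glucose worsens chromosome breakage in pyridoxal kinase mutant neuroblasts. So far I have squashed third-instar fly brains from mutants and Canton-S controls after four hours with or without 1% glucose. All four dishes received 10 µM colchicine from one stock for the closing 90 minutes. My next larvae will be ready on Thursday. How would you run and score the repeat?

Your spreads come from cells that stall in mitosis once colchicine dismantles their spindles. In mutants given glucose, only about three fifths lose the spindle, and some of the rest proceed into anaphase. Your other three dishes arrest properly, so a shared stock and timer cannot make them equivalent.

On Thursday, put 1.7 mM tyrosine in all four dishes from the moment the brains go in. Expect about half as many resistant cells. It dissolves poorly, so use warm 0.7% saline and cool it before adding 10% fetal bovine serum. Keep your timings, using 2 mL at 25°C. Do not substitute pyridoxal phosphate, which would improve arrest while removing the breaks you want to count.

Score aberrations per 100 metaphases brain by brain, with a target of 800 metaphases across eight or more brains per condition. Stain spare brains for tubulin to measure the surviving spindles.

Your existing slides remain usable, as tyrosine does not seem to shift breakage. This has had little testing, so verify it with a fifth dish containing mutants and glucose but no tyrosine.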